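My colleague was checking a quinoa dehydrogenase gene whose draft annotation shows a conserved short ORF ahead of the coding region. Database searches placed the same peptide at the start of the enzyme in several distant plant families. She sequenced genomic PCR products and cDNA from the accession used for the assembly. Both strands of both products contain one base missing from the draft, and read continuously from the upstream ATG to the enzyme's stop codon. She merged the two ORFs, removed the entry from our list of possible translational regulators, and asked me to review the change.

Her correction is sound. Fused homologs can mislead when a gene makes one transcript with a separate uORF and another in which splicing joins that sequence to the main ORF. Real regulators can appear fused in roughly a quarter of homologous transcripts, so distant matches alone would not justify removal. In that situation, we would calculate the fused fraction and compare it with known regulators.

Here, however, the genomic DNA contains the extra base, and the cDNA agrees. The draft's missing base shifted the reading frame and brought a premature stop into it. The supposed uORF therefore exists only in the faulty sequence. No proportion calculated from other species would change that, and the ordinary procedure for repairing a gene model applies.

1. Inspect the chromatograms around the extra base. The peaks should be clean on both strands, without the overlapping signal expected from a mixture of templates of different lengths.
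2. Align the products to the assembly and confirm that their flanking sequence identifies the intended gene copy. This is routine in a tetraploid such as quinoa.
3. Insert the base in the working sequence and translate the corrected transcript from the upstream ATG. Confirm that the old stop is now out of frame and that the enzyme's downstream sequence is unchanged.
4. Align the complete protein with its homologs, checking that the recovered segment lines up with their N-termini.
5. Record one coding sequence, archive the traces, and send the correction to the assembly's maintainers.
6. Leave the entry off the regulator list, giving the assembly error as the reason.

The peptide's conservation is readily explained by its being part of the enzyme. There is no separate upstream peptide here to test with a frameshifted reporter, and I would approve the merge.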